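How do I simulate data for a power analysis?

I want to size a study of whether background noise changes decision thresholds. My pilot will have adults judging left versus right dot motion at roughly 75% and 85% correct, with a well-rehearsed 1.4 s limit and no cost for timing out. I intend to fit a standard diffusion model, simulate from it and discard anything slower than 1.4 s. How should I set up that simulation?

Validate the generator first, because discarding slow trials can overstate late accuracy. With limits like yours, estimated accuracy can sink to chance at the deadline at both difficulties, although timeouts stay rare. Labs disagree on this, so count your pilot's timeouts and plot accuracy against response time with confidence intervals.

Fit fixed bounds with and without rising urgency, giving both drift variability. Urgency's advantage is unproven without penalties. Simulate from fixed bounds if they reproduce timeouts and late accuracy with comparable BIC. Otherwise, also simulate urgency and timed guessing, and choose a sample large enough under each.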